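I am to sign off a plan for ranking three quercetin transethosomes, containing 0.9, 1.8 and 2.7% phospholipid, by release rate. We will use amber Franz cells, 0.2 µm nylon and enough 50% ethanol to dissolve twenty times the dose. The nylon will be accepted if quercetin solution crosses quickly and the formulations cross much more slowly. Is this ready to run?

Most people would ask about saturating the receptor, but twentyfold spare capacity disposes of that.

What bothers me is that a simple reference is vouching for mixtures of varying composition, all passing over a large surface. Surfaces retain things, and how much can depend on what else is present. I remember that in chromatography an acidic peptide can linger in the system, but less so alongside protamine, possibly because the two pair up. Pure standards then suffer different losses from real samples.

My pure standard is the quercetin solution, and my varying ingredient is lipid. The analogy can't give me the direction. That is a particular fact about nylon, which can slow lipid-rich transethosomes roughly threefold while leaving lean ones unaffected, probably because vesicles associate with it. I could end up calling the 2.7% formulation the slowest when it would be the fastest on PTFE. Worse, our acceptance rule would applaud the error.

So the plan isn't ready. Fast passage of free drug doesn't guarantee a fair ranking, and a wide gap may be the membrane's own doing. I'll add 0.2 µm PTFE, presoak both materials in receptor medium for an hour, and run all three formulations and the solution on each, six cells apiece. Besides rate and lag, I'll measure drug extracted from each cut-up membrane by 15 minutes of sonication in ethanol. If nylon is slower, starts later and holds more, particularly at 2.7%, I'll drop it.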